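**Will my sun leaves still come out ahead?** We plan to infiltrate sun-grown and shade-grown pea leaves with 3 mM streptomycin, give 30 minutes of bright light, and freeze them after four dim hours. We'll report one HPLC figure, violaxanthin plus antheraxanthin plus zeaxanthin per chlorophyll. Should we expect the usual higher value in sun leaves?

**Best answer:** You are measuring something next door to an inhibitor's target, and inhibitors often disturb connected processes too. Aminooxyacetate, meant to stop bacteria making hydrogen sulfide, can increase their output, probably by hindering enzymes that consume it.

Streptomycin has its own side effect. Given to block photosystem II repair, it slows zeaxanthin epoxidation, apparently indirectly, even when the fluorescence ratio Fv/Fm matches controls and although the epoxidase is nuclear-encoded. To mislead you, however, that slowdown must change the quantity you report.

Yours is a sum. Epoxidation turns zeaxanthin into antheraxanthin and then violaxanthin, so each molecule counts once wherever it stops. Your leaves may well hold extra zeaxanthin, with correspondingly less of the other two combined. Expect the usual larger pool in sun leaves, and go ahead: add the three molar amounts and divide by chlorophyll.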